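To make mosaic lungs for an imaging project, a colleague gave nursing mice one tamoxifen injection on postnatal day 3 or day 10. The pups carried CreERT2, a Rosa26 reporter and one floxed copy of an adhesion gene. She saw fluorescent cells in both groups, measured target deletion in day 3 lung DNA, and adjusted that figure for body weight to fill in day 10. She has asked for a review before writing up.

Measure the adhesion gene directly in lungs from both induction days. After dosing through milk, measured deletion can decline much more steeply than body weight would suggest. For Pkd1 in kidney, scaling can overshoot about tenfold. The evidence is narrow and the cause unknown, so lung needs its own calibration. Fluorescence cannot supply it, because a reporter may recombine differently from the target.

Sample several litters per age and load about 100 ng DNA per 25 µL duplex droplet digital PCR. Divide copies inside the floxed segment by copies outside it, normalize to wild type, subtract the result from one, and multiply by 200 for percent deletion.

Use undeleted controls to establish the noise. A 1% deletion moves the ratio by just 0.005, and excised DNA surviving as circles still looks intact. Any result within the noise is therefore an upper bound that assumes no circles remain.

Confirm both ages with a calibrated assay spanning the recombined junction. For day 10, allow for 1% or less and pool wells until at least 100 positives accumulate.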